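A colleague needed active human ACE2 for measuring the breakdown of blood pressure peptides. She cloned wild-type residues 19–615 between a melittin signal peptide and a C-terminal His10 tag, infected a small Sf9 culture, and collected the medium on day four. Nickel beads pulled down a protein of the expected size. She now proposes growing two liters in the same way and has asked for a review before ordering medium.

Her plan is sound. The ACE2 preparation that calls for special handling is the active full ectodomain, residues 19–740, which can digest its own C-terminal tag in culture and then pass through nickel resin. Her construct ends at residue 615. This catalytic domain can be purified with a C-terminal tag, so she should scale up normally.

1. Keep the present construct and medium. A pocket-blocking mutation would remove most of the activity she wants to measure, and EDTA in the culture would put yield at risk for no benefit.

2. Grow healthy Sf9 cells to 2 million/mL and add about 20 mL of P2 baculovirus per liter.

3. Collect the culture at 96 hours, as she did before. Spin out the cells, filter the supernatant, and save a sample of this starting material.

4. Load the filtrate onto a nickel resin that tolerates insect medium. An EDTA-resistant grade is convenient because some media strip ordinary resin. Keep the flow-through until the preparation is finished.

5. Wash with 50 mM HEPES pH 7.5, 150 mM NaCl and 20 mM imidazole. Elute in the same buffer with imidazole raised to 300 mM.

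6. Examine the fractions by SDS-PAGE, pool the cleanest, and run gel filtration. She should expect a monomer, since this fragment lacks the neck through which the longer protein dimerizes.

7. Measure the concentration and confirm activity with a fluorogenic ACE2 substrate in buffer containing 10 µM zinc chloride. Include a blank without enzyme and use the linear part of the progress curve.

The product will suit her peptide measurements. It would not serve for studying the dimer or antibodies against the neck, but neither is part of her question. She can order the medium.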